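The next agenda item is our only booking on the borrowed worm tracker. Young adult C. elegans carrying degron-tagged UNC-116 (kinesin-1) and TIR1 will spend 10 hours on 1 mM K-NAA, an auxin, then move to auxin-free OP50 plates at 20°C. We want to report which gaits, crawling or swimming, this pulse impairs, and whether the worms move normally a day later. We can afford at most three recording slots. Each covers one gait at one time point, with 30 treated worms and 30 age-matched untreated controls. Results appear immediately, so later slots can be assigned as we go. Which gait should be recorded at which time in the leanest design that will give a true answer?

The usual washout design measures a defect at the end of treatment and then looks for recovery. It works well for a drug that acts quickly and leaves quickly, because the last moment of exposure is also the moment of greatest effect. We need to check whether removing a transport motor behaves that way.

The degron should remove much of the UNC-116 within hours, but movement depends on the cargo that this motor delivers. Mitochondria and other supplies already in the axons may keep neurons working for a while. Washout is also slow to take effect, since the auxin must clear, new motor must be made and deliveries must catch up. A gait could therefore look normal at ten hours and be impaired the next day. Nor can one gait stand in for the other, because swimming and crawling make different demands on the nerves and muscles.

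Now consider what each recording buys. If we spend two slots at washout, only one gait can be checked the next day, so we could never say that both are normal then. A defect at 24 hours, however, tells us both that the pulse impairs that gait and that the worms have not returned to normal. Only a gait that looks normal then needs an earlier look, which a second batch started later can supply. Ageing and handling should not mislead us, provided the age-matched controls get the same transfers, and thirty worms per group should reveal a substantial defect.

Record crawling and swimming 24 hours after washout, and stop if both are impaired. Keep a staggered batch finishing its pulse just afterwards, and use slot three at washout on whichever gait looked normal. If both did, record swimming and report early crawling as untested. I am confident this is the best order, although a lingering defect is only a prediction.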